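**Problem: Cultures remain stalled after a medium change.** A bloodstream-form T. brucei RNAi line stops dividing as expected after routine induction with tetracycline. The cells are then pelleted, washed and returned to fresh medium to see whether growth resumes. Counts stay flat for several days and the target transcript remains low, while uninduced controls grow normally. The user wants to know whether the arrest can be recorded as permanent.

**Action:** Rule out residual inducer first, because 1 µg/ml tetracycline can be several hundredfold more than arrest requires. Titrate doxycycline in roughly threefold steps from 0.03 to 3 ng/ml, centred on 0.3 ng/ml, with uninduced and routine controls. Repeat the washout at the lowest concentration that consistently arrests fully. Despite its potency, doxycycline this dilute can wash out sufficiently for regrowth. Reducing tetracycline to about 2 ng/ml also gives arrest, but reportedly less reproducibly. These doses vary by clone, and washout failure at high doses is unproven, so verify that the transcript rebounds.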